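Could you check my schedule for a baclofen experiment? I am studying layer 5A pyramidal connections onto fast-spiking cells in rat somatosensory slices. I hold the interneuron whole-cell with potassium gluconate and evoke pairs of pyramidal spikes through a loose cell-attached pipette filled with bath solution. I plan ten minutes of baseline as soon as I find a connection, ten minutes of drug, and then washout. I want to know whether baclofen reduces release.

Your schedule is suitable. An early baseline becomes misleading at this synapse when the pyramidal cell is held whole-cell, because dialysing it appears to raise release over the first 20–30 minutes. Your loose cell-attached pipette leaves that cell's membrane intact and its cytoplasm in place. You therefore have no reason to add a half-hour wait or to repatch either partner.

Deliver two spikes at 10 Hz every ten seconds, giving 60 baseline sweeps, and make the usual check that amplitudes are steady. Confirm that every stimulus evokes exactly one spike, so that missed spikes are not scored as release failures. Apply baclofen and wash it out as planned. Discard recordings in which the interneuron's access resistance changes by more than 15%.

For each connection, compare the baseline with the last few minutes in drug. Measure the mean first EPSP including failures, the failure fraction, and mean EPSP2 divided by mean EPSP1. Smaller responses with more failures and a higher ratio would support reduced release, particularly if they recover on washout.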